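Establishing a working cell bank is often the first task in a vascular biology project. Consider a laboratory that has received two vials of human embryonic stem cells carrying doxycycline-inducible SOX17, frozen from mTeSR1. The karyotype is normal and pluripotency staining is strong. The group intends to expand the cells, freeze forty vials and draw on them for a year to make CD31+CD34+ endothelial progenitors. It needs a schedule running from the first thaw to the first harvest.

The schedule should include adaptation to albumin-free E8 before the bank is frozen. Staying with the supplier's medium is convenient, but healthy mTeSR1 cultures may later convert with a purity some 30 percentage points lower, a loss that additional FGF2 does not repair. The reason is unknown, and albumin is only one of the differences between the media.

Thaw with overnight Y-27632, let the cells recover in mTeSR1, and then passage them repeatedly in E8. Three passages is a reasonable working choice.

For conversion, use Advanced DMEM/F12 containing GlutaMAX, ascorbic acid and at least 500 ng/mL doxycycline, inducing for four to five days or longer. Replate more sparsely on day 2, and supply 25–50 ng/mL FGF2 thereafter. Select a harvest day from CD31/CD34 and VE-cadherin staining over days 5–8, with controls that omit doxycycline or FGF2.

Because the advantage has not been established across lines, convert a reserved mTeSR1 culture in parallel, with identical induction and harvest days, before committing all forty vials.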